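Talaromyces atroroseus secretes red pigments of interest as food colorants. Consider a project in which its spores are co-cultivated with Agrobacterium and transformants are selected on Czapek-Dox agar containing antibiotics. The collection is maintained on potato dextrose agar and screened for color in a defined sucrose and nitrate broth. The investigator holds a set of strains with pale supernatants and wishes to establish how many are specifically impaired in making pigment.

Most people would begin by mapping insertions in the palest strains, reasoning that Czapek-Dox has already eliminated nutritional mutants. However, transformants can be recovered from that medium without being able to live on it alone. The surrounding bacteria and untransformed hyphae may feed them, although this explanation has not been established, and rich agar preserves them afterward.

Screening then magnifies their importance. Their share of hits is f × p / h, where f is their frequency in the collection, p their probability of scoring, and h the overall hit rate. Without the required nutrient, p is close to one. Hypothetical values of 0.5% for f and 2% for h would make them a quarter of all hits. The actual proportion must be measured, as follows.

1. Establish a single-spore culture of every hit on rich medium, ensure that bacteria are absent, and wash the spores.
2. Spot equal numbers on potato dextrose agar, antibiotic-free Czapek-Dox and solidified screening medium. Separate the strains, include the parent, and assess diameter and density after roughly a week. This comparison matters most.
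3. Repeat on minimal medium with sucrose, glycerol, ethanol or an organic acid as the only carbon source.
4. Assign provisional classes. Good growth restricted to rich agar suggests auxotrophy, weakness throughout suggests a general defect, and failure on certain carbon sources suggests a utilization defect.
5. Attempt rescue with pools of amino acids, vitamins or nucleobases, followed by their components. Replace nitrate with ammonium to reveal assimilation defects. Poor growth does not itself implicate a biosynthetic gene, because peroxisome mutants can look similar.
6. Determine biomass in the screening broth, and test whether supplements restore both growth and color. Tabulate the classes, and verify responsible genes through complementation or independent deletion.

Auxotrophy is less of a worry when hits reach parental biomass in unsupplemented minimal medium, or have been purified and repeatedly cultured alone on it. In other cases it remains possible until tested.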